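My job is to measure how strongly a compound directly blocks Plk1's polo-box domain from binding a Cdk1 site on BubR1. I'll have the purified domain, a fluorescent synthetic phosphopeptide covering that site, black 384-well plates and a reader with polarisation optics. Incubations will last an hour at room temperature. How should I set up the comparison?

I'll be crediting one target with the whole difference that an inhibitor makes, which fails if it also alters something else feeding the signal. S0859, used against bicarbonate transporters in neurons, can also shut down GABA-A receptors, so the transporters get undeserved credit.

BubR1 has such a problem in cells, where its co-precipitation can fall by a third or more without competition, probably because inhibited Plk1 no longer sustains Cdk1. Labs disagree, so a cellular assay would call for a check with phospho-PBIP1 and resistant bait.

But losing priming requires enzymes, and my wells contain neither kinase nor phosphatase. The phosphate is installed chemically and will stay put. An ordinary competition assay will do. I'll hold domain and peptide constant, titrate the compound at matched DMSO, include free-peptide and vehicle wells, and fit the fall in polarisation for an IC50.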